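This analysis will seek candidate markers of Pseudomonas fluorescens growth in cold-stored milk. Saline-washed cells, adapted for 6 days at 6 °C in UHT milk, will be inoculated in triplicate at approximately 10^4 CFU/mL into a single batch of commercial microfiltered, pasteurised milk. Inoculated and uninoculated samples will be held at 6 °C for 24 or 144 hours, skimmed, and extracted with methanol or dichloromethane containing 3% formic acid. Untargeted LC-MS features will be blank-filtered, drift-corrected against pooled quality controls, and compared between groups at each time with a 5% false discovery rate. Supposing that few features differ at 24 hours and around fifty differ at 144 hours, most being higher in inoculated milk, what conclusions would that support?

That result would support about fifty candidate markers of P. fluorescens growth in this milk, emerging between 24 and 144 hours, with little detectable change after one day.

The timing fits the biology. At 6 °C, an inoculum of 10^4 CFU/mL should remain too sparse at 24 hours to alter the milk much, but could reach roughly 10^7 to 10^8 by day six. The near absence of early differences also argues against carry-over with the inoculum.

Could the milk's own microbes be responsible? They would have to grow to comparable numbers, and preferentially in the inoculated samples. Microfiltration and pasteurisation leave very few, and both groups come from one batch and are compared at the same age. Any growth in the controls would tend to shrink the increases, so the attribution stands.

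Features that rise will be read as bacterial metabolites or products of milk protein and fat breakdown, and those that fall as probable substrates. They will be ranked by effect size and consistency and taken forward for identification.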